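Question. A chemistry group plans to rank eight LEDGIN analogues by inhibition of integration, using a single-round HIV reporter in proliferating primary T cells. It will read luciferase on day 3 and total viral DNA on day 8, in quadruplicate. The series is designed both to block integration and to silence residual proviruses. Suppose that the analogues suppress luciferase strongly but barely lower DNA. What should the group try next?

Model answer. The two readouts are separated by several rounds of division. Over such an interval, burdened cells become rarer, so even a permanent genetic change that they carry can fade from the culture. Gene edits delivered with polyethylenimine can dwindle in this way, probably because the cells that received most editor also received most toxic reagent.

Here, cells with active proviruses appear to be outgrown, so the vehicle reference sinks. Silenced proviruses remain, and their cultures look no better than vehicle, or worse. The best silencers could be wrongly discarded as poor integration inhibitors.

The group should move the DNA measurement before raising doses or redesigning compounds, because a late harvest can erase a real dose-response. It should rank analogues by nested Alu-LTR qPCR around day 3, normalized to a single-copy gene, then repeat that assay on the same cultures around day 7. If selection is responsible, early counts should fall with dose, and vehicle should subsequently lose a larger share of its copies than treated cultures.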